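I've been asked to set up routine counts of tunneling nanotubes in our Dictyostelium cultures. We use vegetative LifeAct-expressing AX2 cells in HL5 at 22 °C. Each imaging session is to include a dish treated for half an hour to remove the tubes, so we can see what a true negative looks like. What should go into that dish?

Choosing the drug matters most: I need 50 µM cytochalasin D, which leaves no detectable tubes. Latrunculin B is tempting, but at 10 µM it reversibly makes them over ten times as common in these amoebae. I'll count live cells by brightfield in vehicle, each drug alone and both together, with DMSO matched. The combination tells me most, because untreated tubes are so scarce. I can't assume the cells tolerate this dose, so I'll wash it out too. If both cytochalasin D dishes lack tubes and shape and movement return, that's my negative.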